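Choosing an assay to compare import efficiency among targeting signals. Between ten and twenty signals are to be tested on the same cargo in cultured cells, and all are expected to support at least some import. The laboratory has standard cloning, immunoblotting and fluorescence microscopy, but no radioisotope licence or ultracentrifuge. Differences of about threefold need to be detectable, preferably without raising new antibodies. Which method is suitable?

An in-cell protease competition assay, read by immunoblot, is a good fit if the organelle excludes the protease. Place a TEV site between an epitope tag and the cargo, keep the targeting signal at its required terminus, and coexpress cytosolic TEV protease. Imported cargo then escapes cleavage, so the ratio of uncut to cut protein reflects import speed, even among signals that all reach the organelle eventually. A commercial antibody against a GFP cargo detects both forms, provided the removed piece gives a clear shift of about 5 kDa or more.

Begin with a strong signal, a weak one and a no-signal control. Try three or four protease levels, choosing one that separates the first two while cutting the control almost completely. Then run the panel in three biological replicates, with modest expression from the same promoter and preferably the same locus. Harvest into TCA or hot SDS buffer to prevent further cleavage, quantify within the linear range, and include a reference signal on every blot.

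For peroxisomal signals, read the assay by microscopy. Peroxisomes import folded complexes, so TEV may ride in on the reporter and cut inside, making different signals look alike on blots. With a TEV site between RFP and YFP-PTS1, only cleavage before import strands RFP in the cytosol, so rank signals by peroxisomal to cytosolic RFP brightness.

For mitochondrial presequences or other signals removed on import, the ratio of mature to precursor protein is simpler, although processing and precursor stability also affect it. Microscopy of organelle versus cytosolic fluorescence after a short induction is better for nuclear signals, since TEV can enter the nucleus. Whichever method you use, image the best few constructs against an organelle marker, because aggregation can mimic protection.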